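Why might more data fail to clarify a rare finding?

When single nuclei are genotyped from amplified transcripts, accepting every well-supported molecule can put mutations in cell types that should lack them. Molecules joined during copying, or misread cell barcodes, are possibly responsible, so independent evidence is needed.

Likewise, viral RNA from an artificial mosquito bloodmeal can contain excess rare base changes, probably from oxidation. Replicates may agree because the whole batch is affected. Both methods turn common material into apparent rarities, and repetition supplies more.

Exercise.

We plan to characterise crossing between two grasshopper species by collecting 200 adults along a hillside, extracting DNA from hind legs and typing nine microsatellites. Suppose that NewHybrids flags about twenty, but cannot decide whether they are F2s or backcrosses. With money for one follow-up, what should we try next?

Solution. A small group is again being drawn from a large one without a known error rate, so it could consist entirely of mistakes. Pure grasshoppers match the normal nuclei and unmutated RNA, and coincidentally shared alleles match the spurious changes. Further collecting could simply enlarge an imaginary hybrid population.

Question whether these insects are hybrids at all. NewHybrids can miscall roughly a tenth of pure mammals with such panels, and grasshoppers may behave similarly. Simulate parentals from pure reference populations to see whether twenty calls exceeds error. Compare individuals in Structure at K = 2, and reanalyse subsets. Then spend the money on thousands of SNPs for candidates and references, assigning classes only where mixed ancestry is confirmed.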